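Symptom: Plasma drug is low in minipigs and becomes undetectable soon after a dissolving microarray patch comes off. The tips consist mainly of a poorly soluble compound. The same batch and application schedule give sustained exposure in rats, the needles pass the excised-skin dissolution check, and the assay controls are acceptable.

The tips may have left with the patch. In living minipig skin they can need days to dissolve, which rats and excised skin do not reveal. Inspect used patches for tips and assay the remaining drug. Compare 24 hours, 48 hours and longer wear in live minipigs, imaging insertion if possible to exclude shallow penetration. Use the shortest tolerated period at which tips are gone, residual drug plateaus and plasma exposure persists after removal. A second day can raise delivery manyfold, but evidence is limited, so verify it for your formulation.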